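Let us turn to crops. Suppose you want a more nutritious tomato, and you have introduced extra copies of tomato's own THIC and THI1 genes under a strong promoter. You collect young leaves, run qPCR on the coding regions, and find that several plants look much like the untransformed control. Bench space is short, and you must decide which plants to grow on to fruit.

Keep them for now, because your assay adds two sources of RNA together. Arabidopsis seedlings given both genes can show ordinary totals while free thiamin climbs more than tenfold. Their own copies seem to be turned down, THIC through its riboswitch and THI1 without one.

That evidence is narrow, and tomato may differ, so test it. Amplify a transcribed stretch found only in each construct, making sure control plants give nothing. Then measure thiamin, thiamin monophosphate and thiamin pyrophosphate individually by LC–MS/MS, including in fruit, and choose plants on those results.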